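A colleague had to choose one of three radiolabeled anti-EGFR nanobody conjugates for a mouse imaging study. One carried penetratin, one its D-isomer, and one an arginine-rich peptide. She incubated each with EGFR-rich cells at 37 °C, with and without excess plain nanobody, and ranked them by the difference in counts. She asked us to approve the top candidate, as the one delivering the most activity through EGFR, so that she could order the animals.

The order should wait, because this ranking may reward stickiness. Excess plain nanobody can lower a penetratin conjugate's binding even on cells that nominally lack the receptor. Her differences may therefore include binding unrelated to EGFR, and she cannot treat them as minimum values. Since that contribution can vary with the peptide and its stereochemistry, the winner could change.

She should test every conjugate on her line and its EGFR knockout, each with and without blocker, matching cell amount, concentrations, time and temperature. The unmodified nanobody goes alongside, and should block almost fully and barely bind the knockout. With counts expressed as percent of added activity, she should rank by:

EGFR-specific binding = drop on parental cells − drop on knockout cells.

All four errors must be propagated before she declares a winner. If a conjugate's blocked value stays higher on parental cells, she should titrate the blocker on both lines and regard that score as approximate.

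The correction rests on limited evidence and has not been validated, but her knockout wells will show which candidates need it.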